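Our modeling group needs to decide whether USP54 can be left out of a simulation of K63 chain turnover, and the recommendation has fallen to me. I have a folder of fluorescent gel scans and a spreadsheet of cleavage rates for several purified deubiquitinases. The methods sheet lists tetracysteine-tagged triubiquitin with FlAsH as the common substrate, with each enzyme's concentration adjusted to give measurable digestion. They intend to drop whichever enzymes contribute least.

Rates like these come from watching a dye-bearing band fade, so each describes an enzyme working in the presence of that dye. For USP54 this matters, because FlAsH depresses its activity. Adjusting the concentration would have masked the problem, and sharing a substrate does not guarantee that the enzymes share a bias. We could discard USP54 because of its assay. With no known factor to correct by, I need a new measurement.

First, I will digest unlabeled chains to choose an enzyme level and give the modelers a rough interim rate. The other enzymes need their own FlAsH-versus-unlabeled check before I trust their entries.

Second, I will build a replacement substrate on an acceptor ubiquitin that has a one-cysteine tail instead of its final glycine. Assembly takes 180 µM K63 diubiquitin, ten times as much acceptor, E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C. When the diubiquitin is gone, cation exchange recovers the product.

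Third, I will modify that proximal cysteine using 1.1 equivalents of TAMRA–maleimide in PBS plus 1 mM TCEP. After an hour at room temperature, 5 mM DTT stops the reaction, and dialysis and size exclusion clear the dye.

Fourth comes the check everything rests on. TAMRA and unlabeled chains must behave alike by Coomassie in identical digests before I refine the enzyme level. Any lag sends me to two controls, the tagged chain without dye and the unlabeled chain with free dye.

Fifth, I will follow 3 µM substrate with about 300 nM USP54 for 1–60 minutes in room-temperature PBS with 5 mM DTT. Scanning the gels and fitting the intact fraction to exp(−k_obs·t) yields an apparent rate.

Finally, the simulation needs kcat/KM. I will record polarization with 50 nM substrate and roughly 0.06–4 µM enzyme, taking the linear slope of k_obs versus concentration. Until I have that value, USP54 stays in the model.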